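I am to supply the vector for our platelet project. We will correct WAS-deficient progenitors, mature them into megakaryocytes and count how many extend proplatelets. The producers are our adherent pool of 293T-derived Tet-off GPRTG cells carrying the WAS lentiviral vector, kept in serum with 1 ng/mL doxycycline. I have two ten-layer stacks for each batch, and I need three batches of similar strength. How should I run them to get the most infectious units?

The choice that matters comes on induction day. My instinct is to rinse the layers, since leftover doxycycline ought to delay production. With this pool in stacks, that instinct costs vector. Medium changes are enough to switch the cells on, and a rinse leaves the cumulative infectious yield both lower and less consistent. I would be working against both of my aims.

My schedule for each stack will be as follows.

1. I will seed 2 × 10⁴ cells/cm² in serum-containing medium with 1 ng/mL doxycycline.
2. I will let the cells grow for 96 hours.
3. I will drain the stack and fill it straight away with doxycycline-free medium, with no rinse in between. That is time zero.
4. At 24 hours, I will replace the medium and discard what comes out.
5. At 48 hours and daily thereafter, I will keep the collection and refill.
6. I will titer each harvest, multiply by its volume and add up the days to get the batch total.

I don't know why rinsing hurts, and the cause hasn't been settled. It might loosen cells. Alternatively, losing the drug all at once might provoke an early burst that wears the producers out. It is tempting to compromise with a very careful rinse, but that would do nothing for me if the second idea is right. Leaving the step out covers both possibilities.

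Does my setup fit the conditions where this is known to hold? The pool, the WAS vector, the serum and the doxycycline level all match, and it holds for ten layers as well as one. I therefore have no need for a pilot comparison before making the megakaryocyte batches.

I will write "drain and refill, do not rinse" on all three batch sheets, so that whoever covers induction day does it the same way.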